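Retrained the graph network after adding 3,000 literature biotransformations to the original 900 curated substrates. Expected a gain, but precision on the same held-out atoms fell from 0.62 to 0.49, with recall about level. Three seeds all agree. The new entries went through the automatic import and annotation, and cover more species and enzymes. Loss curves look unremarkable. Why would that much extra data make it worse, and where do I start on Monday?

Most likely the imported labels mean something different from the curated ones. Lower precision at level recall means about 70% more false positives, so the model has learned to call extra atoms reactive. Automatic annotation encourages that through bad atom mapping, multistep pairs treated as one reaction, and marking both ends of a changed bond. A network can fit such systematic errors with perfectly normal loss curves.

The next candidate is scope. Other species and enzymes contribute real sites that count as wrong in your test set, such as conjugation sites if the curated data are mainly human P450. The third is calibration, since a different positive rate can shift scores across a fixed threshold, although level recall makes that less likely to be the whole story.

On Monday, first compare the two models' precision-recall curves. If they overlap, just reset the threshold on curated validation data. Otherwise, compare positive atoms per molecule in the two sources, and run the annotator on curated substrates for which you have metabolites. Disagreement with the hand labels tests the import directly, provided you count exact and partial matches separately. Then draw about 30 of the new false positives. Neighbours of true sites suggest a convention or mapping problem, while plausible sites for other enzymes suggest scope.

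For bad labels, fix the convention, keep single-step pairs with clean mappings, and relabel. Check which mapper the import uses, too. On pairs that omit co-reactants, RXNMapper is prone to partly correct labels, probably because it maps existing atoms onto added ones, such as a carbonyl oxygen onto a new hydroxyl. If you see that in the partial matches, remap with maximum common substructure alignment or LocalMapper. Also make sure that entries sharing a parent were merged and symmetric atoms labelled alike, since otherwise the same site appears as both positive and negative. For scope, filter to matching species and enzymes, or give each enzyme family its own output. Confirm by adding the cleaned subsets to the 900 one at a time, with your three seeds, excluding any held-out parents from the import.

If cleaning proves slow, pretrain on the literature set and fine-tune on the curated 900, which often keeps the benefit of the extra chemistry. Keep using the original model until something beats it.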